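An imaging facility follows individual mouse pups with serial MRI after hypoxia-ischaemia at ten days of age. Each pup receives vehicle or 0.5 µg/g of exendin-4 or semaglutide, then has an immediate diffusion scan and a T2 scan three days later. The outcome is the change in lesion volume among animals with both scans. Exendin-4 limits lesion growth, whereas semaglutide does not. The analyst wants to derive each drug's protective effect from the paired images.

Subtracting paired scans ordinarily controls for initial severity, but it retains any harm caused by treatment. Roughly,

growth relative to vehicle = added damage − protection.

Semaglutide can cause day-long hypoglycaemia in injured pups at a dose where exendin-4 does not, so these terms may cancel. Pups it kills also vanish from the pairs.

Therefore, count deaths and measure glucose before injection and 0.5, 2 and 24 hours afterwards. If it drops, image new groups given vehicle, the full dose or half, each with and without 2 mg/g oral glucose, verifying correction. Cancellation is only probable, and full-dose protection against supplemented vehicle would support it.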